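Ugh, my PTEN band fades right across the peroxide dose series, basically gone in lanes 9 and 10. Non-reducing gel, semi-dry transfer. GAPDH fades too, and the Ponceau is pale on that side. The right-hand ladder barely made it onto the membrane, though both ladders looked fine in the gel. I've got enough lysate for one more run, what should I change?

Change the transfer. The ladder was fine in the gel and never saw peroxide, so poor contact on that side is the best bet.

Equilibrate the gel for ten minutes, wet the membrane fully (methanol first for PVDF), and use evenly soaked papers cut to size. Roll each layer, centre the stack and seat the lid level. Clean the electrodes and check for warping too.

Before using your lysate, transfer a test gel with ladder across its width. If that side is still pale, use a wet tank at 100 V for an hour, kept cold.

For the real run, shuffle the dose order and check the Ponceau before blocking. Keep it non-reducing, and look for oxidised PTEN just below the reduced band.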